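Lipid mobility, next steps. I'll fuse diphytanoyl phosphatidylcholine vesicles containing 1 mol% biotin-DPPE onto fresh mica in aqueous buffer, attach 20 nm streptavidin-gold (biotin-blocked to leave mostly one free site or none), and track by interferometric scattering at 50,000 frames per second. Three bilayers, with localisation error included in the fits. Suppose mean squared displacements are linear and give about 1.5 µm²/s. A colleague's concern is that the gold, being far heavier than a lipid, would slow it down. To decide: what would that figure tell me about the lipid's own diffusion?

Diffusion at this scale is set by thermal energy and friction, through D = kT/friction. Mass only determines how long a particle remembers its velocity. A 20 nm gold sphere weighs roughly 8 × 10⁻²⁰ kg, tens of thousands of times more than a lipid, but water damps its motion in under a nanosecond, against 20 µs per frame. Its weight is also negligible beside thermal forces. The heaviness therefore cannot affect these tracks.

What the gold does add is drag in the water, which would have to rival the lipid's drag in the membrane to change the picture. A coated particle this size would diffuse freely at roughly 15 to 20 µm²/s, at least ten times the measured value. Since the frictions approximately add, it supplies about a tenth of the total, or perhaps a fifth allowing for the nearby surface. The membrane dominates.

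Biotin blocking limits attachment to several lipids at once, and the fits already account for localisation error. Linear mean squared displacements across three bilayers then indicate simple Brownian motion over the times sampled.

I'll take about 1.5 µm²/s as a good estimate of the lipid's own diffusion coefficient in the upper leaflet of this mica-supported bilayer, where it is a typical value for a fluid phase. The gold's mass gives no reason to change the label, so the measurements can go ahead as planned.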